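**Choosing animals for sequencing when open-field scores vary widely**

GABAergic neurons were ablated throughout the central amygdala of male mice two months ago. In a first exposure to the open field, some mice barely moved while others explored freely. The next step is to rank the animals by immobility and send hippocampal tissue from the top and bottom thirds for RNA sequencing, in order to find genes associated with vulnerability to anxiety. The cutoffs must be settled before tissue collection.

Before collecting tissue, record synchronized video-EEG in ablated and control mice over several home-cage days, the transfer and a new arena test. This ablation can cause epilepsy, and novelty appears to provoke seizures, so ranking by immobility could give you a list of seizure-responsive genes. Check each motionless bout for spikes or large discharges followed by flattening. Rank the mice with and without the time from seizure onset to EEG recovery, and carry seizure status into the expression analysis. How much seizures distort these scores is unknown, and even corrected rankings may reflect chronic epilepsy.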